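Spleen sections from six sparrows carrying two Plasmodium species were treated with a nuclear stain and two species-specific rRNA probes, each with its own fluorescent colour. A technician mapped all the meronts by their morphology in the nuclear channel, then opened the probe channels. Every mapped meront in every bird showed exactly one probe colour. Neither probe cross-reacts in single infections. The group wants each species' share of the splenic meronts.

Suppose a section holds M and N meronts of the two species, and their probes detect fractions p and q. The counts are A = pM and B = qN, so A/(A + B) equals the true share, M/(M + N), only when p = q.

When meronts are found only by their species labels, unequal losses pass unseen, and a genus probe must supply the total. Here they were mapped independently and all were labelled, so p = q = 1 for the mapped population. Report A/(A + B) and B/(A + B) for each sparrow, with ordinary sampling uncertainty.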